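Among polymorphic SVA insertions resolved from assembled human genomes, transductions (flanking sequence carried along from a source element) can be as short as 9 bp. Ultra-short ones occur at the 3′ end, where the median is roughly 250 bp, and often match the target-site duplication (TSD) of a candidate source. Longer transductions can match several places in the reference. A 30 bp minimum discards the short events, and requiring a unique match loses some longer ones. How much these filters undercount is uncertain.

**What are the short segments?**

Those that match are most likely the source's own TSD, copied along with it. However, SVA poly(A) tails commonly carry substitutions, so some of the very shortest could be mutated tail that matches an A-rich TSD by chance.

**How should I call them?**

A workable recipe is to align each insertion, with 500 bp of flank on each side, against its subfamily consensus. Inspect it manually and keep extra non-poly(A) 3′ sequence inside its TSDs, even at 9 bp. Align short segments to candidate sources and their flanks. Search GRCh38, T2T-CHM13 and your own insertions for sources, beside the segment's origin if it maps. Confirm a source by finding its TSD in the segment. The false-positive rate is unknown, so report totals with and without short calls. Roughly one in six transduction-carrying insertions has no recoverable source.

**What about segments with several hits?**

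Extra hits can be other SVA insertions carrying the same segment, ordinary processed pseudogenes or repeats. Map parts of the segment separately, since transductions can combine sequence from several loci. Filter by percent identity, then rule out as the origin any hit followed by a poly(A) tail or enclosed with an SVA in one TSD pair. Favour hits also present at the corresponding chimpanzee locus. If several remain, mark the origin ambiguous. An excluded copy can still be the immediate source.

**Does this apply to other data?**

Source TSDs also occur in longer SVA transductions. Ultra-short detection is unproven for short-read calls, older fixed SVAs, L1 elements and other species, so treat such calls as provisional until checked.

**How low should my cutoff go?**

By default, keep short segments as flagged candidates. Choose candidate sources by similarity of the SVA itself, ignoring the segment. Compare your segments under 30 bp with the sequence just after those sources' tails, and after equally many unrelated SVA tails. If source matches clearly exceed unrelated matches, lower the cutoff to the shortest length where they still do. If the rates are similar, leave those segments unresolved and out of your confirmed count.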